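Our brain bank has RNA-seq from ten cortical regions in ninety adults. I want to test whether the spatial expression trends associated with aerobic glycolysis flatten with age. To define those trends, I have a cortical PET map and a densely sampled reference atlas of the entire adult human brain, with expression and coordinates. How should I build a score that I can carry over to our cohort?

Train the score on the entire reference brain, although your cohort is cortical. Differences between structures can expose axes that are faint within cortex, so cortex-only training risks testing age against a poorer correlate of glycolysis.

Keep genes common to both datasets and correct reference donor effects across structures together. Fit partial least squares from expression to standardized (|x|, y, z), cross-validating the component count, which should be near three. Calculate T = XR from centered expression and the fitted rotations.

Then select cortical scores, interpolate and parcellate them, and regress glycolysis on them jointly. Check spin tests and a coordinates-only model. Because the advantage has support from only one atlas, bootstrap the R² difference against cortex-only training before proceeding.

Put cohort expression on the scale of the reference cortex, apply the same centering and rotations, and confirm that regional scores agree. Combine the scores using the glycolysis coefficients. For each person, regress those ten values on the matching reference values. Test whether that slope declines with age, adjusting for RNA quality and batch.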